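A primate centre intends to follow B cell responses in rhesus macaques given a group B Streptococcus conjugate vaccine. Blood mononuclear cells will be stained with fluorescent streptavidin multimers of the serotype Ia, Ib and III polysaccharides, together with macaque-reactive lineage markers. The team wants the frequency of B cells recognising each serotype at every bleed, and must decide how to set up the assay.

Question 1. Why might counting all B cells that bind a probe in two colours mislead?

In human PBMCs, these sialylated multimers label many B cells with several serotypes, partly because of Siglecs, notably Siglec-9. Such cells pass an ordinary double-positive gate. In macaques, this is a risk to test.

Question 2. Which counting rule should the team adopt?

They should assign each serotype its own two fluorochromes and accept only cells positive for those two and negative for the other four. Multi-serotype cells are reported apart. This rule applies whatever is causing the extra binding.

Question 3. Should they also block Siglec-9?

One divided sample should decide. After Fc block and surface staining, portions receive nothing, 10 µg/mL isotype control or 10 µg/mL anti-Siglec-9, checked for macaque reactivity, before the multimers. Fewer multi-serotype cells with anti-Siglec-9 alone supports blocking. An equal drop with isotype suggests a non-specific effect, and no drop could mean another cause or a failed block. Unchanged single-serotype counts would mean that blocking adds little. They should keep the strict gate throughout and adopt the block if it shows a benefit beyond the isotype.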